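Can a method work beautifully and still overlook what you came for? In electron microscopy of wet bacteria, gold labelling gives crisp cells but barely shows the vesicles they shed, probably because small objects gather too little metal. Without further staining, convincing pictures yield low counts.

Maps of a bacterial regulator's DNA binding can mislead too. An inducer dose sufficient for one strain leaves sites undetected in another, probably because less of its regulator is activated. Stronger induction recovers many of them. Both methods succeed on easy targets while presenting harder ones as absent.

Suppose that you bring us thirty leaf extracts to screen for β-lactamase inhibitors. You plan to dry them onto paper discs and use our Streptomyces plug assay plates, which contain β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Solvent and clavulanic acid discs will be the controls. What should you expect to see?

Your unknowns would face one test strength chosen for something potent, and whatever falls short will resemble background. Clavulanic acid is the crisp cell or well-mapped strain, while a mildly active extract is the overlooked vesicle or binding site. Expect a good control zone, but possibly false blanks, since partly inhibited enzyme can probably still handle this much penicillin.

For Streptomyces plugs, 6 µg/mL can miss weaker inhibitors that appear at 60, and a strong positive control gives no hint of it. We suspect the same for leaf extracts, so please request matched plates at 0, 6 and 60 µg/mL before scoring negatives. We will check that the highest dose permits a confluent lawn and that solvent discs give no zone. Clearing without penicillin indicates antibacterial activity. Clearing only at 60 suggests a weak inhibitor, which you should confirm by testing whether the extract blocks nitrocefin hydrolysis.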